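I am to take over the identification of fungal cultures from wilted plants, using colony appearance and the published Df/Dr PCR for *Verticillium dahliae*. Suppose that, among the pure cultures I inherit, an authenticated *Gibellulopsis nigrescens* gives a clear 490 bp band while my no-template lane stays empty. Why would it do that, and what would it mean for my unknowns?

This species can give that band, although the problem is known from just one laboratory. I can't say why. The primers might amplify its DNA, or this extract might contain a trace of *V. dahliae* DNA or amplicon, which my empty lane wouldn't reveal. Either way, appearance plus a band could misname my unknowns.

I'll sequence the band. A *Gibellulopsis* read would show cross-priming, and I'd try higher stringency first. A *V. dahliae* read would suggest contamination, so I'd decontaminate, repurify and re-extract. Then I'll test fresh DNA from two or three authenticated *G. nigrescens* isolates at my highest routine input and a tenfold dilution, with *V. dahliae*, extraction blanks and no-template controls. One isolate will stay as a permanent control.

The names themselves need ITS1/ITS4 sequences, aligned with trusted references, trimmed equally and placed in a tree rooted on *G. nigrescens* NR_149327. If eventually only *V. dahliae* amplifies, I can keep screening and reserve sequencing for atypical isolates and names that matter. Until then, I'll sequence every positive.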